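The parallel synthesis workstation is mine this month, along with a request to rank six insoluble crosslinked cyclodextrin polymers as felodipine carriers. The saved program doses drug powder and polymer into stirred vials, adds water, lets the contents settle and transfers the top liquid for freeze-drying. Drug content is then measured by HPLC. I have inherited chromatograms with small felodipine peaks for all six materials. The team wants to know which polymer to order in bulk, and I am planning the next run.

I cannot rank the polymers from those peaks. Felodipine barely dissolves in water, so every vial may have been starved of drug. Water does promote cavity binding, but these networks also have room between their crosslinks, and probably only dissolved drug can reach either site. The transfer needle then leaves settled, loaded polymer behind. A concentrated ethanol soak followed by filtration could give around ten times more loading, so I will rewrite the program.

1. I will confirm that felodipine dissolves completely at 10 mg/mL in absolute ethanol. This is the change I expect to matter most.
2. I will try a little of each polymer in ethanol by hand. Any that dissolves or goes gummy, as pyromellitic esters may, needs another volatile solvent.
3. Each capped vial will get 50 mg of polymer and 10 mL of drug solution, then 48 hours of stirring at room temperature under a lightproof cover.
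4. Each polymer will also get vials with water and 50% ethanol, using the same amounts.
5. I will send every suspension through a fritted cartridge and dry the retained solid for about three days at 25 °C. Uniform recovery lets me isolate the solvent's effect. I expect around nine-tenths of the drug to pass through in the ethanol.
6. I will extract 20 mg of each solid in 10 mL of methanol, with an hour's sonication and overnight stirring, then filter and dilute for HPLC. Loading will be 100 × drug mass / carrier mass, labelled accordingly.
7. HPLC also counts surface deposits and undissolved drug caught on the frit, so I will compare promising products with physical mixtures of equal composition. I want no crystals under the electron microscope, shifted or masked infrared bands, broader drug signals in solid-state NMR and no early burst of release.

Support for this approach is limited, and its mechanism has not been tested directly. I will base the order on whichever polymer and solvent give the best verified loading.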